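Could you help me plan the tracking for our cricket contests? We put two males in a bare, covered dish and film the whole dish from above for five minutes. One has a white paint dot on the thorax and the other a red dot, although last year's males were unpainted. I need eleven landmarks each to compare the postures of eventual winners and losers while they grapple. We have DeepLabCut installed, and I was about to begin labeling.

I would set this up as a single-animal project with separate body parts for each male. Multi-animal mode has to group detections into crickets and follow them between frames. During grappling it is liable to discard points or exchange the males, and heavier labeling seldom helps much. Single-animal mode returns every named point, and your paint supplies the identity.

Begin with the painted pairs. Set `multianimal=False` and list 22 parts, including `white_head`, `red_head`, `white_abdomen` and `red_abdomen`. No skeleton link should join the two males. Label both in every frame according to their paint, drawing heavily on grapples. Grow the set by about 200 frames per round until held-out accuracy stops rising.

Last year's videos need an artificial cue first. Track about six points per male in multi-animal mode, since tracking only two may fail. Fix the swaps, then draw two points per male onto the video in his own color. Train and predict on these copies as above. The dots can be imperfect, and roughly three quarters correct may be enough.

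The support for this approach is slight and mostly concerns mice in version 2.2.3, so compare both modes on your crickets. Hand-label unused scenes of grappling and of separation, and choose a distance tolerance fine enough for your posture measures. A point passes if its male, landmark and position are all right. Divide passes by all hand-labeled points, and also by predicted points. Let the first ratio decide, because the second forgives a model for skipping hard points.

Tally wrong positions, wrong landmarks and wrong males separately, as the first two may rise. Screen for abrupt jumps and unrealistic body lengths. Finally, cut any footage before both males are present, since an absent cricket is still assigned coordinates. If a false point would hurt your analysis more than a gap, multi-animal mode may remain preferable.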